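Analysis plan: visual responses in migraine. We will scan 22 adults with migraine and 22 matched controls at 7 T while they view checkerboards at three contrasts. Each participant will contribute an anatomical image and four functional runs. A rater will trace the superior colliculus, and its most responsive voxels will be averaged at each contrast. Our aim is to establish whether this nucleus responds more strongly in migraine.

We will outline every colliculus twice, once by hand, blind to diagnosis, and once with a common atlas template. In so small a nucleus, the boundary decides which few voxels are averaged. Moving it can affect patients more than controls, so the bias need not cancel.

Within each outline, we will take the top 10% of voxels by each condition's t-statistic, the top 10% by one omnibus F-test against baseline, and the whole mask. The template with F-selected voxels will be primary. Amplitude will be 100 × mean condition coefficient / mean baseline signal in those voxels.

Holding participants and model constant, we will report group means, their difference and its confidence interval for all six combinations. With the selection rule fixed, we will compare individual hand-minus-template differences between groups. Disagreement will prompt checks of mask volume, registration, temporal signal-to-noise and voxel location.

We will claim an increase only if its direction and approximate size survive both outlines, and otherwise call it method-dependent. This precaution rests on limited auditory evidence, which does not establish either outline as more accurate.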